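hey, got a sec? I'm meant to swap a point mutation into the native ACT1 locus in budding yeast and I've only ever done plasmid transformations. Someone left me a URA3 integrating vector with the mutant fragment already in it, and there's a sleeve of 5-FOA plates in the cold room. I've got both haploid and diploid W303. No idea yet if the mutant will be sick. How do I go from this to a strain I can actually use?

Sure! Do a pop-in/pop-out in the diploid, then sporulate. ACT1 is essential, so this protects you if the mutant is sick or dead.

- Sequence the plasmid, then cut it once within the ACT1 fragment, ideally a few hundred bases from the mutation. That directs integration to ACT1.
- Transform about 1 µg by your usual lithium acetate method and plate on medium lacking uracil. Restreak six to eight colonies, confirm integration by junction PCR, and check that the mutation is present.
- Grow two or three integrants overnight in YPD, then plate about 100 µl of undiluted, tenfold and hundredfold dilutions on 5-FOA. If the plates are old, first check that they kill a Ura+ strain.
- Sequence ACT1 from about 20 colonies, using a primer outside the cloned fragment for the PCR. Many will be wild type, so look for a double peak and confirm that the vector is gone.
- Freeze two independent heterozygotes, sporulate, and dissect 10 to 20 tetrads each. Germinate at 25 °C, since actin mutants are often temperature sensitive.

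Sequence the spores and keep mutants of both mating types with wild-type sisters. Give tiny colonies a week. If only two spores per tetrad survive and all are wild type, the allele is lethal, so keep the heterozygote or cover it with an ACT1 plasmid before dissecting.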